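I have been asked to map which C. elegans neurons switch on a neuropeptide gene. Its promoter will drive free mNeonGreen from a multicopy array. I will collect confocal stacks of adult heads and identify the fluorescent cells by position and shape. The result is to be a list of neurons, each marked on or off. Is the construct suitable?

I'll keep mNeonGreen and map the cells as planned. The tag does form foci by itself in some worm neuronal cell bodies, especially from multicopy arrays. That matters when someone reads puncta as the location of an attached protein, and for such work I'd choose monomeric EYFP. My list only records which cells are lit. A neuron expresses the reporter whether its signal is smooth or speckled, so foci can't change an entry. I'll make the array, identify the labelled neurons and mark each one as on.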